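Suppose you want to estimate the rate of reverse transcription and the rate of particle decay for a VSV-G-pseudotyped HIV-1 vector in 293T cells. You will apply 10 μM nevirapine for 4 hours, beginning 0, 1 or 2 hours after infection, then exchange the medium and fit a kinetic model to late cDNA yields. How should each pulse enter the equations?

Yield depends on surviving particles and time spent synthesizing. Ordinarily, that time would be t − 4 at t hours after infection. But synthesis stays suppressed after these pulses, so this overpredicts recovery even with decay included, and fitting could distort your rates.

Therefore measure the restart by late cDNA qPCR 0, 2 and 4 hours after removal, against untreated and continuously treated cultures. A lag L would make the time max(0, t − 4 − L). That correction is unproven, so try it if your model overshoots, and keep it only if it predicts a schedule withheld from fitting.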